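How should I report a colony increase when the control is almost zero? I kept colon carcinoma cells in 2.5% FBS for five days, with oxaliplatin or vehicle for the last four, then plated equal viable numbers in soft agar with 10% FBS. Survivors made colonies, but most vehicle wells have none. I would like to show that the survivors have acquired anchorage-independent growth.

People usually divide by the vehicle count, but that ratio is unstable and your denominator may be suppressed. Several days in reduced serum can nearly eliminate colonies despite 10% FBS in the agar. The evidence is narrow, so test your line by repeating vehicle and oxaliplatin in both 2.5% and 10% from seeding. Report treated minus vehicle colonies per viable cell plated within each level. If full-serum vehicle cells grow well and survivors exceed only the low-serum control, oxaliplatin may have preserved or restored an ability, and "acquired" would overstate it.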